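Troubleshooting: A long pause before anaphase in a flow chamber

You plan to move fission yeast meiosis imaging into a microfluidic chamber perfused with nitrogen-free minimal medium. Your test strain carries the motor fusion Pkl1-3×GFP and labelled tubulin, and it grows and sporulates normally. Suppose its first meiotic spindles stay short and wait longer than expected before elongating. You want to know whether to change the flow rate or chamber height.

**Check the strain first.** In fission yeast mated on malt extract, Pkl1-3×GFP produces a shorter spindle and a longer metaphase in meiosis I, without an evident growth or spore-count defect. This has not been established for your perfusion medium, but if it carries over, you could rebuild a perfectly good chamber and keep the pause.

**Test.** Load tagged cells and cells with untagged Pkl1 into equivalent channels. Match the tubulin label, medium, flow, temperature and light exposure. Follow about 20 zygotes each, taking stacks every minute for three to four hours. Compare spindle lengths and times for assembly, the metaphase plateau and elongation separately. Note protruding microtubules and collapse, also in any mitotic neighbours. Use about 100 cells each if uncommon defects matter.

**Action.** If both strains pause abnormally, examine the chamber, medium and tubulin label, and confirm that your expected timing applies to meiosis. If neither does, continue. If only tagged cells do, keep the chamber settings, and either validate another tag there or confine measurements to the phases that match.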